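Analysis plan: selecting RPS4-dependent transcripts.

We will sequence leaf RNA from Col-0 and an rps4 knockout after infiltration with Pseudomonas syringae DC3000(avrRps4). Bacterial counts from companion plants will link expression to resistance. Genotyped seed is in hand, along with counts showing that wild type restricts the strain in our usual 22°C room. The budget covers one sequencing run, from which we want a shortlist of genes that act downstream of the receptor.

Grow and infect the sequencing plants near 24°C, after confirming that the genotypes differ in resistance there. At 22°C, backup defense, partly from Columbia's SNC1, can keep the knockout as resistant as wild type, so real downstream genes could drop off the shortlist. Two degrees warmer, the knockout can be fully susceptible.

Laboratories do not all find this shift, so a local pilot will precede library preparation.

1. We will infect both genotypes with avrRps4 and empty-vector strains at 22°C and 24°C, matching humidity and light and recording temperature beside the leaves.
2. Protection will be the mean log10 empty-vector count minus the mean log10 avrRps4 count. The RPS4 contribution will be protection in Col-0 minus protection in rps4.
3. Sequencing will proceed where that contribution is reproducible and Col-0 stays resistant. Strong, equal protection will prompt a slightly warmer pilot before any claim of redundancy. Unprotected Col-0 will prompt checks for overheating or assay failure.

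The shortlist will be reported as specific to Col-0 at the chosen temperature.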